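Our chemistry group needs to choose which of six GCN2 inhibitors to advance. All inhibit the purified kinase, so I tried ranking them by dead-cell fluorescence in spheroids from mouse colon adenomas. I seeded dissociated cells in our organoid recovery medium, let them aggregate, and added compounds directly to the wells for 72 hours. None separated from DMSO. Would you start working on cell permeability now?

Hold off on new chemistry and read the recovery medium's ingredients. Such media commonly include Y-27632, which can conceal core killing by an active GCN2 inhibitor. Data on this are scant and human-derived, and laboratories' results are mixed, so test for interference in your mouse system.

If it is present, rinse the spheroids after about three days of aggregation. Run each compound and DMSO with and without Y-27632, confirming that the rinsed controls remain viable and equally large and compact. Full nutrients are fine, because tight packing starves the interior. Three days later, quantify dead stain in cores and rims as integrated density − (object area × mean background). Killing over the corresponding DMSO control that emerges only without Y-27632 identifies masking. In that case, rank compounds without it and verify apoptosis by cleaved PARP.

Check that your cells retain p53 function, which this death seems to need, and include a responsive wild-type spheroid. Judge cellular activity by suppression of starvation-induced ATF4. Glutamine-starved killing assays remain exploratory, as some labs find protection instead.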